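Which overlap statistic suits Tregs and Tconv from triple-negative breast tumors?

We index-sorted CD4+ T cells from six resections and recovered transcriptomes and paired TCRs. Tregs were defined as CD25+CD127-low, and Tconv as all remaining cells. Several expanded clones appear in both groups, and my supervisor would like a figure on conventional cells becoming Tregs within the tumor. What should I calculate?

Morisita–Horn works, but first find out which of your Tconv carry those clones. Your definition includes CD25+CD127+ cells. In breast tumors these can resemble activated Tregs despite their CD127, and they can supply much of the sharing. You may be comparing two Treg-like populations.

Use the index data to separate CD25-negative, CD25+CD127+ and CD25+CD127-low cells. Within each tumor, see whether the double-positive cells express FOXP3, CCR8, LAYN and CTLA4 as the Tregs do. The supporting evidence is thin, and high CD40LG, TCF7 and ANXA1 without those genes would favor conventional identity. Inspect the Treg gate for FOXP3-poor, CXCL13-high cells too.

For each patient and all three pairs, calculate 2Σpq/(Σp² + Σq²), where p and q are a clone's frequencies in the two groups. List clones present in all three, and sum the within-Treg frequencies of clones shared with each other group. Sort contamination of 1–3% can explain a clone abundant in one gate and rare in another.

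Finally, title the figure "clonal sharing," since shared receptors cannot show the direction of conversion.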